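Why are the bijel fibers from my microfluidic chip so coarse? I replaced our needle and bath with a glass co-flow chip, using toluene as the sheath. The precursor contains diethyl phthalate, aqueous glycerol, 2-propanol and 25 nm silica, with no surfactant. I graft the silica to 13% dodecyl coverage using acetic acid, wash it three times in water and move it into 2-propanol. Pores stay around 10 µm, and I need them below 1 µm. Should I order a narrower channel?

Best answer: Fix the particles before changing the chip. Three water washes leave that silica near pH 3, and its last aqueous pH still affects its charge in 2-propanol, whichever device makes the fiber.

After the third wash, while the particles are still in water, add 0.1 M NaOH until a meter reads pH 7–8. For your coverage, start at 8. Add it slowly, because silica dissolves above pH 10. Then centrifuge and redisperse in 2-propanol twice, finish at 30–40 wt% solids, and make your near-critical precursor with 16 wt% particles. Expect domains roughly ten times finer.

You might think that extra charge would hinder adsorption and delay jamming, but that argument predicts the wrong direction here. Contact angles won't alert you either, since they barely move with pH.

The mechanism is unproven and the values rest on one silica type in these liquids, so run a few combinations of pH and coverage through your chip at fixed flow rates. Image each fiber right to its center, because a fine skin can cover a coarse core.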